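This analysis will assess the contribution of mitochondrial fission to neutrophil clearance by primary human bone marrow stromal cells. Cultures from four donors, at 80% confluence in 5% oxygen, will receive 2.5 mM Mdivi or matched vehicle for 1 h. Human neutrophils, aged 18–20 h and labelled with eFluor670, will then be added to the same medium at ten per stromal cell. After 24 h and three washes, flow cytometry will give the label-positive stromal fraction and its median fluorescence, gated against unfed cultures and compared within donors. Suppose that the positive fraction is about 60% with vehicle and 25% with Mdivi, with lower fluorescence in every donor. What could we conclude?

Your vehicle control cancels the solvent, but it cannot cancel anything else Mdivi does, and the dose makes that decisive. Mdivi-1 is normally used at roughly 10–50 µM, so 2.5 mM is at least fifty times higher and far beyond its aqueous solubility. Even ordinary doses inhibit respiratory complex I. Over 25 h, I would expect precipitate, metabolic stress and probably substantial stromal injury. That could easily take uptake from 60% to 25% and dim the remaining positives in every donor. Gating on live cells would not rescue the comparison, because sick survivors also engulf poorly.

The drug also stays in when you add the neutrophils, so only the treated arm has drug-exposed targets. Their death and breakdown may change too, although I would expect stromal injury to matter more.

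You could conclude that this treatment reduces label uptake, but not that fission contributes to clearance; toxicity is the likelier explanation. Check whether 25 µM was intended, then titrate over about 10–50 µM, measuring attached cell number, viability, ATP and mitochondrial shape. Use a shorter uptake period with a washout arm, and confirm by knocking down DRP1 in the stromal cells before attributing the effect to fission.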